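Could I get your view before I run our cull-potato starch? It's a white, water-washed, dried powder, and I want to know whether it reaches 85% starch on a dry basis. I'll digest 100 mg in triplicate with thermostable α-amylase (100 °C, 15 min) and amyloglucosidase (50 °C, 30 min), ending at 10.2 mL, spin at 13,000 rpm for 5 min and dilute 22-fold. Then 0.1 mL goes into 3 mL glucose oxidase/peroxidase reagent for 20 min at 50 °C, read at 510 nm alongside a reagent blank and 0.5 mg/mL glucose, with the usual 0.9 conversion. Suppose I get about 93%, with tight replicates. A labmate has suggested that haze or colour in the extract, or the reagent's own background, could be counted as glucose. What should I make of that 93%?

Let's follow the starch from the powder to the cuvette. Water washing should have removed most free sugar and soluble colour, and it would take about 9 mg of free glucose per 100 mg of dry powder to turn a true 85% into 93%. That is implausible for washed starch. Raw potato granules resist digestion, but 100 °C gelatinises them, allowing α-amylase to make dextrins and amyloglucosidase to finish the conversion. Any lumps or undigested starch would leave with the pellet and lower your result.

The glucose stays in the supernatant while the spin removes fibre and most haze. From 100 mg of dry powder at 93%, you would have about 103 mg of glucose in 10.2 mL, or 0.46 mg/mL after dilution, which sits nicely beside your standard.

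Your labmate's interference then has to survive a 22-fold dilution and a further 31-fold dilution into reagent, about 680-fold overall. With a sample absorbance of roughly 0.5, eight percentage points correspond to about 0.04. The original extract would therefore need an absorbance of nearly 30 at 510 nm, making it very dark or opaque. A spun digest of white powder will be nowhere near that. The reagent's own colour is removed by subtracting its blank from both sample and standard.

Finally, the 0.9 factor removes the water added during hydrolysis, but not the moisture in the powder. Dried potato starch can still hold roughly 10–20% water, so use a measured moisture content for the dry basis. If your 93% is on an as-weighed basis, the dry figure can only be higher.

I would take the 93% at face value and conclude that your material clears 85% starch on a dry basis. Haze, colour and reagent background cannot plausibly explain that margin, so you can run the assay as planned.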